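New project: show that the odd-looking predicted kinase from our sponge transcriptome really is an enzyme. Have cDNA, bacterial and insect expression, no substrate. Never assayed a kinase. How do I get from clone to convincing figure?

Aim to show that purified wild type transfers phosphate while a matched inactive mutant doesn't.

1. Check domain boundaries, the beta-3 lysine and the HRD and DFG aspartates using AlphaFold. Missing residues suggest a pseudokinase.
2. Express tagged wild type and an HRD aspartate to asparagine mutant in E. coli at 18 °C, with a DFG aspartate or activation-loop mutant as backup. Don't rely on the usual lysine to alanine mutant alone, as it may stay substantially active in a divergent kinase. Purify by affinity and gel filtration.
3. Test autophosphorylation, myelin basic protein and casein. Try 0.5 µg kinase, 5 µg substrate, 100 µM ATP with gamma-32P tracer, and 10 mM magnesium, with and without 2 mM manganese (25 µl, pH 7.5, 25 °C, 30 minutes).
4. If it is insoluble or inactive, try full-length protein from insect cells.
5. Show an autoradiograph of wild type, a mutant measuring near background and no enzyme above the Coomassie gel, plus a replicated time course.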